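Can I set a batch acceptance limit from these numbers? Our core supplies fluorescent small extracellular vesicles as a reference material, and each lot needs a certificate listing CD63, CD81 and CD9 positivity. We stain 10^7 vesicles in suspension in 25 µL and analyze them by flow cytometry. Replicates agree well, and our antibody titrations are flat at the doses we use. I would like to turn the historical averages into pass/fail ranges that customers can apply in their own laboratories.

Best answer: Validate staining volume and vesicle input for each marker before fixing any limits. Using one lot, run 25 and 100 µL reactions with 2.5 × 10^6 to 10^7 vesicles and 2.5–20 µg/mL antibody. Include CD63 at 10 µg/mL in 100 µL. Stain for 45 minutes at room temperature with mixing, protected from light, remove free antibody through a 300 kDa filter, and gate on same-dose isotypes. Adopt the cheapest recipe whose percentage positive does not climb with added antibody, added volume or fewer vesicles.

Your flat titration cannot substitute for this. CD63 can read around four times lower in the small volume and stay low at twice the antibody concentration, even with CD81 and CD9 unaffected. Good replicates may simply repeat that undercount. A customer staining in 100 µL could then reject a perfectly good lot.

Rebuild the ranges with the validated recipe, and print its volume, input, clone and conjugate on the certificate. This behavior is known from limited melanoma material, so your comparison must decide whether it affects your product.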